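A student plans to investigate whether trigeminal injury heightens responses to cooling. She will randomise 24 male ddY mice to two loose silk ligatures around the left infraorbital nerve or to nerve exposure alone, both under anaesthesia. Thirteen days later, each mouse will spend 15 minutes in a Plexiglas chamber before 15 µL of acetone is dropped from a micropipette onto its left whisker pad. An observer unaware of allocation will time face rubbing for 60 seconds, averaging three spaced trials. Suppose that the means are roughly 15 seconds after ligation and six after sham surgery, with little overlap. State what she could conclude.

Let's begin with where the acetone test comes from, the hairless sole of the hind paw. It relies on evaporation cooling the skin, on the drop being a trivial touch, and on the vapour being far from the nose and eyes. We need to see how well that carries over to a whisker pad.

First, could fur block the cooling? Our 15 µL is about 12 mg of acetone, which absorbs roughly 6 joules as it evaporates. Acetone readily wets short fur, and even a fifth of that heat would cool a tenth of a gram of tissue by about three degrees, and its surface by more. We still have a real cold stimulus.

Next, the drop wets and moves hairs, and ligation can make touch unpleasant. But this is a brief, tiny load spread over the pad, whereas cooling continues through evaporation. Provided the pipette tip stays clear, touch might add a flinch or a few wipes, but it is unlikely to supply nine extra seconds of rubbing.

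Finally, the vapour can irritate the nose and eye, which probably contributes to the six seconds in shams. Both groups get the same exposure, though, and smell, corneal sensation and much nasal irritation travel outside the ligated nerve. Sensitisation could spread to neighbouring territory, but to overturn our reading it would have to account for most of the increase while direct cooling of the injured territory did little. That is the less likely explanation.

She can conclude that ligation increases acetone-evoked face rubbing about 2.5-fold over sham surgery at day 13 in male ddY mice, supporting heightened sensitivity to cooling, conventionally called cold allodynia. A drop of skin-temperature water would help size any contribution from touch, but her comparison stands as designed.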